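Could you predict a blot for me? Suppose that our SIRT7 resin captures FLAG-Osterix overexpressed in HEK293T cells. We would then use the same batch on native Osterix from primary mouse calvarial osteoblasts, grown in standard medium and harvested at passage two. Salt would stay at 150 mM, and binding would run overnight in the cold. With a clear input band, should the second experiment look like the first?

Your two preparations differ in how much target the cell's enzymes have to process. A flood of substrate can outrun them, whereas a normal supply may be almost wholly converted to product. That matters when the bait is itself such an enzyme, because it will often let go of product readily.

Transfected Osterix perhaps binds because it overwhelms cellular deacylation. Native Osterix is probably largely deacylated by harvest, so expect little on the resin, however good the input looks. You might then wrongly dismiss the first result as an overexpression artefact.

To give the native protein a fair test, let its acylated form build up before lysis. Culture the osteoblasts with 10 mM nicotinamide for 24 hours, beside matched vehicle dishes, and check that your primary cells stay healthy. Supplementing only the lysis buffer comes too late. Put both lysates over SIRT7 and tag-only resins, leaving out NAD⁺, and express bound Osterix relative to the corresponding input. The pretreated cells are where you should expect to see capture.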